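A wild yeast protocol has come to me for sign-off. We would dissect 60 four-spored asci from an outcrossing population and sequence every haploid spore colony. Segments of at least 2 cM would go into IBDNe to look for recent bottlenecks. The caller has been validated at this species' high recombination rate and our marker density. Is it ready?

I'd ordinarily question the accuracy of short calls, but the validation covers that.

What stops me is taking several products of one reproductive event as separate draws from a population. That adds a block of extremely recent sharing, and a model forced to absorb it may compensate in quite another part of its timeline.

Here each ascus supplies four siblings. The known example is simulated malaria parasites, where segments with an ancestor under 1.5 generations back account for some of a false dip near generation 20. If yeast behaves similarly, we'd find the very bottleneck we're looking for. With conflicting results from other labs, and a different organism, I can only suspect it.

Before signing, I want a smooth history simulated with our recombination, markers and complete tetrads. We'll mark true segments younger than 1.5 generations, delete calls overlapping them in the same pair, and compare both true and called curves before and after. A much shallower dip would point to siblings.

For the real colonies, where segment ages are unknown, I'll add a run with one spore per ascus, then screen the remainder for pairs sharing a quarter of the genome or more. Any further pruning needs calibration, as it can exaggerate recent size. The cutoff stays at 2 cM, since raising it would cost older information and leave the long sibling segments in place.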